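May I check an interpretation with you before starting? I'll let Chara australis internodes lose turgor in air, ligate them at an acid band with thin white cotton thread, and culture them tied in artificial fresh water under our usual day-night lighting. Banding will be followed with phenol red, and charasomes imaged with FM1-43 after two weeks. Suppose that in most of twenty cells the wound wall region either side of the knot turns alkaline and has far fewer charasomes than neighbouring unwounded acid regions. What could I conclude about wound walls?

The first alternative I would weigh is shading, since charasomes regress in dim light and the thread stays on throughout. Roughly, the thread is 0.2 mm wide and the knot 0.5 mm, against a cell about 0.5 mm across and bands several millimetres long. White cotton scatters much of the light it intercepts, so appreciable shade should extend only a few tenths of a millimetre, whereas you are scoring exposed wall on either side. Streaming at roughly 50 to 100 µm per second also carries metabolites across that distance in seconds. To explain your result, the thread would have to darken the flanks substantially for days. That is unlikely, and shade generally weakens alkaline bands, which depend on photosynthesis.

A thick wound wall might also slow FM1-43 entry and hide charasomes. However, a small dye crosses 10 µm of water in roughly 0.1 seconds, so even hundredfold hindrance leaves ample time in a staining period of minutes. Visible labelling of the smooth plasma membrane there would confirm access.

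Timing limits the interpretation more. Surface pH can shift in minutes, while charasomes form and regress over days. Two weeks is enough for remodelling, but one final image cannot show which change came first. Phenol red colour also spreads roughly a millimetre in several minutes, so use early images to locate the alkaline zone.

You could reasonably conclude that ligation wound wall regions usually change from acid to alkaline and remain poor in charasomes after two weeks. The neighbouring acid regions shared the drying and culture conditions, so this is a local effect of wounding and repair. It fits the association of charasomes with acid secretion, but does not show that the wall material causes alkalinity, or whether charasome scarcity is its cause or consequence.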